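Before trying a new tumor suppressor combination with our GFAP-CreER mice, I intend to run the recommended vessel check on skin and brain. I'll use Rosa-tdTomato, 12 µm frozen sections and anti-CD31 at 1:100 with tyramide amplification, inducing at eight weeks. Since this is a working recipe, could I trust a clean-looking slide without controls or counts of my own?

A clean slide can come from unlabeled endothelium or from sampling too few cells. Rare cells matter: in one GFAP-CreER line they give angiosarcoma after Pten/Trp53/Ptpn12 deletion, though Pten/Trp53 deletion leaves skin free of vascular lesions. The recipe works, but interpreting it takes your own controls and counts.

Include Cre-negative mice for background and uninduced mice for tamoxifen-independent recombination. Find CD31-positive vessels first, then search confocal stacks across several sites and animals. Report zero among N cells as a 95% upper bound of roughly 3/N, assuming independent labeling. Treat any confirmed endothelial labeling as a possible tumor source.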